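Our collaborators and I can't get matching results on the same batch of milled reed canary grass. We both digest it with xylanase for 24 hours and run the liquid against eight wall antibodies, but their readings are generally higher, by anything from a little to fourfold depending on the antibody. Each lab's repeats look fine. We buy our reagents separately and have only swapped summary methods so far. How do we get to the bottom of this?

Swap digests first, because that separates digestion differences from ELISA differences in one experiment. Each lab should make three digests, stop and clarify them its usual way, and send half of each frozen. Then both thaw them on ice and assay all six side by side in a dilution series, with a shared arabinoxylan standard.

If the difference follows the digest, my first suspect is the xylanase. GH10 and GH11 enzymes cut differently, and products vary in side activities, which would explain an antibody-dependent gap. Your lower readings could even reflect more digestion, since short fragments coat poorly. Share one enzyme lot and match the dose, pH, temperature, mixing and stopping method.

If the biggest gaps are in arabinogalactan or RG-I, check whether only your lab heat-stops. Even brief boiling can lower those signals in liquid from un-pretreated grass, probably by precipitating protein-linked glycans. Compare heated and unheated no-enzyme controls, and if they differ, read those antibodies from liquid that was only chilled, clarified and frozen.

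If the difference follows the lab running the ELISA, compare antibody lots and dilutions, then plate type and whether you coat wet or dry the samples down. These can all affect each antibody differently. Secondary antibody, substrate and development time tend to shift readings more uniformly, though a split between rat and mouse primaries points to the secondaries. Swap one item at a time, using the antibodies with the largest and smallest gaps.

Meanwhile, exchange full bench protocols, photographs of reagent labels and raw absorbances. Loading by volume versus sugar content, or subtracting blanks differently, might explain it before you ship anything. If a gap remains, normalise each antibody to a shared reference digest, or run all the ELISAs in one lab.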